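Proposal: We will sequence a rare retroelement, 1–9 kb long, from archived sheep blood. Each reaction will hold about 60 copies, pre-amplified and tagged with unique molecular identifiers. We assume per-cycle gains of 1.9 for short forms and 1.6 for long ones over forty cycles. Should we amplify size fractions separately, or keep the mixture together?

Review: The case for separating rests on assumed rates multiplied through many steps. Such forecasts magnify every error, and ignore any change in conditions along the way. Yours predicts a thousandfold excess of short products, which may be far too gloomy and could cost you scarce molecules in a needless separation.

Keep the mixture together, and divide the cycling. For proviruses in human DNA, four rounds of ten cycles yield enough for nanopore ligation while retaining 0.7–10 kb products, probably because fresh reagents and removal of primer artifacts sustain long templates. Sheep DNA needs a pilot. Use LongAmp Taq with ten-minute extensions at 65°C. Between rounds, clean with 1.0× beads, elute in 30 µl and transfer 10 µl into fresh mix. Compare deduplicated lengths with a small limiting-dilution set, and fractionate only if long forms are missing.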